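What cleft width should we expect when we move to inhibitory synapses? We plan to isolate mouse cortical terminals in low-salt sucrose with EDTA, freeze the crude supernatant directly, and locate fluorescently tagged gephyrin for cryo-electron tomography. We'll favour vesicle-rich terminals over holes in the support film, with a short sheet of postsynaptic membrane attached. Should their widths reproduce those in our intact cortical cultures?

That short sheet is all that remains of the partner cell. Enough links may survive a rupture to keep two surfaces paired, yet too few, or the wrong ones, to keep them at their former distance. If that happens to your terminals, you could publish an effect of isolation as the geometry of inhibitory synapses.

I would suspect an overestimate. In excitatory rat hippocampal material, open postsynaptic patches can give clefts about 30% wider than intact ones, roughly 40 against 31 nm, even when the density looks preserved. Terminals with sealed postsynaptic compartments stay around 32 nm. Even there, the evidence is sparse and the adhesion explanation is conjecture. Inhibitory junctions use a different set of proteins, so neither the numbers nor the widening can be assumed.

To find out, collect sealed terminals alongside the sheets from each preparation. Establish closure through the full volume before measuring, leaving doubtful cases in their own group. If the effect carries over, open clefts should be repeatedly wider than sealed ones. Compare each class with inhibitory synapses in your cultures, and quote the sealed value as native only if it agrees.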